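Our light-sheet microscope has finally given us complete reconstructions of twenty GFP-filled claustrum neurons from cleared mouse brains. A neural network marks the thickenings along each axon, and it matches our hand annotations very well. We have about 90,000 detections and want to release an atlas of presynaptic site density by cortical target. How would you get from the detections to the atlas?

Matching your annotations shows that the network sees what you see. Both will accept thickenings that have no synapse, and both will overlook synapses where the axon stays thin. More detections cannot shrink those biases.

Start by mapping detections per length, N / L, under the name raw varicosity density. Presynaptic density is p × N / (s × L), with p the probability that a detection is synaptic and s the probability that a presynaptic site is detected.

Next, attach a sensitivity range. For illustration, assuming p of 0.5–0.95 and s of 0.6–0.95 gives about 0.5 to 1.6 times the raw value, so the truth could lie on either side.

Before claiming synaptic differences between targets, measure both probabilities in those targets by finding imaged axons in volume electron microscopy and inspecting thickenings and shafts alike. Clearing can destroy ultrastructure, so pilot this first, and keep the raw label if it fails. I would not import a factor. The few available calibrations disagree for unresolved reasons, and only your own tissue can show what applies.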